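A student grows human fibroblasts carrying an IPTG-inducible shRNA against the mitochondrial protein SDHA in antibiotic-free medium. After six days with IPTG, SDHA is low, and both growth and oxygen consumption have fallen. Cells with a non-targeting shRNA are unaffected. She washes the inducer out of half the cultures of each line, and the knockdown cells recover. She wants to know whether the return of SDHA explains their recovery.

**1. What is the usual analysis, and when is it flawed?**

One tests whether washout helps knockdown cells more than controls. This can mislead when the inducer is doxycycline, which inhibits mitochondrial translation and may selectively harm deficient cells. Drug relief and protein rescue then predict the same interaction. In that case, one restores near-normal protein with an shRNA-resistant transgene under continued doxycycline, keeping washout for comparison. Findings on this sensitivity are mixed, so doxycycline users should check it in cells depleted another way.

**2. Does that flaw affect her experiment?**

It does not. Her inducer is IPTG, which acts on the lac repressor and is not a mitochondrial translation inhibitor. Washing it out releases the knockdown without also removing a known mitochondrial stressor.

**3. How should she proceed?**

She should test the cell line × washout interaction across independent experiments, subtracting the washout effect in controls from that in knockdown cells. If an immunoblot confirms that SDHA returns as growth and respiration improve, she can reasonably credit the protein.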